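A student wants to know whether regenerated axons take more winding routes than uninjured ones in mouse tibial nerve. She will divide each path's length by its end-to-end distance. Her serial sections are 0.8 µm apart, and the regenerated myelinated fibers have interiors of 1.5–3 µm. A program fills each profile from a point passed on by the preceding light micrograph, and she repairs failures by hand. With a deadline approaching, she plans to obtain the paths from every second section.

1. Will her plan reduce repairs?

No. Below about 4 µm, failures per step grow faster than the step count shrinks. She should expect roughly a third more repairs overall.

2. Could a tilt calculation establish a safe gap?

No. It ignores the wandering, shape changes and misalignment that can put seeds outside tiny interiors.

3. How should she obtain her paths?

She should trace every section. The exact penalty is uncertain, but she can check it by counting total stops for identical axons over one short length at both spacings.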